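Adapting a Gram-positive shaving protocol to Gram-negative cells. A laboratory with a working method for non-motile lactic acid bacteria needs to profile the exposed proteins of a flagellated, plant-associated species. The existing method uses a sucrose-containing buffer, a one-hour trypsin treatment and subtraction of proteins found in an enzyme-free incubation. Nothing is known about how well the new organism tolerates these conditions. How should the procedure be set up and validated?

Shorten the digestion and establish envelope tolerance first, because an hour risks lysis and periplasmic leakage.

- Wash mid-log cells gently in PBS with 1 mM magnesium chloride, with and without about 0.25 M sucrose. Avoid EDTA, Tris and sudden osmotic drops.
- Try 2 to 5 µg/mL trypsin for 5, 15 and 30 minutes at growth temperature.
- Choose the shortest treatment giving good outer membrane peptides with stable plate counts. Monitor periplasmic as well as cytoplasmic markers.
- Spin down the enzyme-free control and digest its supernatant before low-binding filtration, to limit loss of intact proteins. Digest both cell-free supernatants overnight with fresh trypsin.

Use enrichment across three or four biological replicates instead of simple subtraction, and profile spent medium to flag secreted proteins. Soluble exported proteins such as FlgM can appear only with trypsin, so report them as secreted, with protease-dependent recovery, since enrichment alone does not establish surface location. Expect abundant flagellin. If capsule blocks access or cells leak, switch to surface biotinylation, keeping the periplasmic checks.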